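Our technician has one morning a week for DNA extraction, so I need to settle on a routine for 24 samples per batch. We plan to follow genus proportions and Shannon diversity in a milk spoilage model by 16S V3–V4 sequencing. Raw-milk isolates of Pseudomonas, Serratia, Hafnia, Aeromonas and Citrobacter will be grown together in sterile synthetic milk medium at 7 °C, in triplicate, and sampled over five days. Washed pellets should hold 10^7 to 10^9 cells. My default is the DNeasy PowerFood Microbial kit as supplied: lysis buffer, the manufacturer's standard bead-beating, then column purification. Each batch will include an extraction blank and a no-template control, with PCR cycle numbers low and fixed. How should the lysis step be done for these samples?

The main way lysis could distort your results is by opening some genera more readily than others. That is a serious concern when thick-walled Gram-positive cells or spores are mixed with fragile organisms. However, your five genera are all Gram-negative non-spore-formers, and the medium starts sterile. Detergent and standard bead-beating should open them all readily, leaving little for enzymes or longer beating to gain.

Could the beating instead be too harsh? It typically leaves fragments several kilobases long, whereas V3–V4 spans about 460 bases, so most templates should remain intact. Omitting it would save only minutes.

The hundredfold range in pellet size also deserves a calculation. At roughly 5 femtograms per genome, 10^7 to 10^9 cells contain about 50 nanograms to 5 micrograms of DNA, or somewhat more while dividing. The upper end is within the ordinary capacity of a silica spin column. At the lower end, even 10% recovery leaves a million genomes, so a few percent of the eluate supplies tens of thousands per PCR. That is ample for five genera, and your blanks will reveal reagent contamination.

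The samples will also change as they spoil, with degraded protein and possibly Pseudomonas slime. Washing removes much of the soluble material, beating disperses clumps, and the kit's inhibitor removal step is designed for food residues. Differences in 16S copy number will make read proportions differ from cell proportions, but no lysis method would alter that.

As for time, beating takes about ten minutes, and a batch should take roughly two to three hours overall. The blank makes 25 tubes if it is additional to your 24 samples, but even a second load on a 24-place adapter and rotor should fit within a morning.

Keep the lysis step as supplied, using the kit's buffer and the manufacturer's standard bead-beating for every batch.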